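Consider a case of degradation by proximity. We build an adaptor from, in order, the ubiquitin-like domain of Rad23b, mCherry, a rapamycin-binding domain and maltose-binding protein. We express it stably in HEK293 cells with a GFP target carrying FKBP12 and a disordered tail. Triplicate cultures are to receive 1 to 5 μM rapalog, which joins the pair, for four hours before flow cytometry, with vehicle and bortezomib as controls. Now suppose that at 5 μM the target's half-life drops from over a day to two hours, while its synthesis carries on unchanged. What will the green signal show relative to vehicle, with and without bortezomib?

The green signal reflects the pool of mature GFP, set by synthesis and removal. With synthesis unchanged, shortening the half-life from 24 hours to two lowers the eventual steady state to about one twelfth of its starting value. Four hours covers only two new half-lives, so a quarter of the gap remains. The expected level is therefore 0.083 + 0.917 × 0.25, or about 31% of vehicle. A longer original half-life moves this towards 25%, while dilution by cell growth shifts it only slightly.

One possible concern is that mCherry, a bulky insert between the proteasome-binding and rapamycin-binding domains, could alter delivery geometry or stress the cells. That might affect which dose achieves a given rate, but any such effect is already included in the stated two-hour half-life. The same adaptor is also present in the vehicle cultures, and mCherry is generally well tolerated. To change the comparison, it would have to cause substantial rapalog-dependent toxicity or green emission within four hours, and neither is likely.

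Another concern is that bortezomib could raise fluorescence independently of rapalog. However, a target with a half-life above a day loses only about a tenth of its pool in four hours, so blocking basal turnover can add roughly that much at most. Incomplete or delayed inhibition could leave a small decline, which adding bortezomib shortly before rapalog would minimize.

At 5 μM rapalog, background-subtracted green fluorescence should thus fall to roughly 30% of vehicle, a drop of about 70%, and should still be declining at four hours. Lower doses will probably give smaller or similar drops. With bortezomib, the signal should stay close to vehicle, with or without rapalog, supporting proteasome-dependent degradation.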